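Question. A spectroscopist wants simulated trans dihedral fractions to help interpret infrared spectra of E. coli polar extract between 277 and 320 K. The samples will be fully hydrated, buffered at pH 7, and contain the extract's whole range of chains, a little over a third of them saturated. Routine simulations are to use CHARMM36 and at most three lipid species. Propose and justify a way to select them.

Model answer. The quantity sought depends on how molecules fit against their neighbours, and the model will offer far fewer kinds of neighbour than the sample. With fewer mismatched shapes, ordered arrangements generally become easier to form.

In this extract, chains of differing length and kink position probably supply the mismatch. Omitting them risks inflating the trans fraction, so that a spectral shift on cooling is wrongly assigned to gel formation.

Selection by native abundance can thus over-order the bilayer, chiefly at low temperature, and two measures are appropriate. The saturated fraction should be conserved along with the other chain classes and headgroups, even if one species then has only kinked tails. In addition, native 18:1 Δ11 should give way to oleoyl, 18:1 Δ9. A bend closer to the chain's centre is more disruptive, and in CHARMM36 it can roughly balance the lost variety.

A suitable trial mixture is 72% POPE, 23% PG with two cy17:0 cis-9,10 chains, and 5% cardiolipin with one cy17:0, one oleoyl and two palmitoyl chains. Its chains are 39% saturated, 37% unsaturated and 24% cyclopropanated.

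Support from other laboratories is mixed, so a one-off comparison with the full composition is needed. Plot trans fraction, area and thickness against temperature, using microsecond replicates at 277 K, and accept the mixture only if both values and slopes agree closely.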